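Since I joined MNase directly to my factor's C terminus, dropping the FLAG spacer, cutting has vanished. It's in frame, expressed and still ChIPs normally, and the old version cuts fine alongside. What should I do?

Put the spacer back. It was almost certainly acting as a linker, and without it MNase probably can't reach the DNA or is too cramped against your factor to work. Normal ChIP only shows that the factor still binds.

If you need to lose FLAG, substitute a flexible glycine and serine linker of the same length and test it alongside the old version. If you wanted tighter cuts, shortening is unreliable, because cut position seems to depend more on where the terminus sits and how flexible it is. Instead, try 10 to 60 seconds of calcium to limit background, or tag the N terminus with the full spacer for a potentially different pattern.

Should a matched linker fail, sequence the whole MNase region and test lysate on plasmid DNA with calcium, using untagged and old fusion lysates as controls. No activity suggests a damaged nuclease, while normal activity points to reach. Meanwhile, keep using the old construct.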